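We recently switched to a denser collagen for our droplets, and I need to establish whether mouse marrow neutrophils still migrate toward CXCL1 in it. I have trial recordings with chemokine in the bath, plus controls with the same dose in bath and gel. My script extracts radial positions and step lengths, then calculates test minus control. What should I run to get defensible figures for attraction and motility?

Add two conditions for every mouse, one without CXCL1 and one with CXCL1 confined to the gel, and change what your script subtracts.

Your present control is not necessarily free of a gradient. Neutrophils can creep outward despite equal dosing, perhaps because collagen captures attractant and lowers its free concentration inside. Your script would count any such attraction as background, which matters most when the response is small.

Pick a common time window from the trial recordings and hold the frame rate constant. Divide mean radial displacement per frame by the interval to obtain velocity, counting outward as positive. For attraction, take bath-only velocity minus chemokine-free velocity, which should itself be near zero, and give a confidence interval across mice. Gel-only velocity should be negative, though not necessarily equal in size. For motility, take speed under equal dosing minus chemokine-free speed.

Little is known about this creep in other gels, and its cause is unsettled. Report your equal-dose velocity separately. If it shows no drift, your original calculation is acceptable.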